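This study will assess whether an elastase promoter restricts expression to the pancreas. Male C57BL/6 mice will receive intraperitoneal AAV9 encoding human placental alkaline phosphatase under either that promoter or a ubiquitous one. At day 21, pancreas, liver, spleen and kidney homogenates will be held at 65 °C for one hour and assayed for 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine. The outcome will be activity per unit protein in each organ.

Kidney will be judged against kidneys from a concurrent PBS group, assayed on the same plates. This is necessary because kidney from these mice retains high activity without vector, despite heating and inhibition. Blank subtraction alone would make both promoters appear active there.

Before the main harvest, kidney and liver from three untreated mice will be run at 30 µg protein per well with a blank and placental phosphatase standards. Kidney will join the ordinary analysis if its slopes are as low as liver and blank.

Otherwise, classification will also draw on paraformaldehyde-fixed portions of each kidney, stained with nitroblue tetrazolium and X-Phos beside PBS kidney and known positive tissue. Similarly high treated and PBS readings with negative staining will be classed as background, without implying zero expression. Kidney will then be excluded from the quantitative promoter comparison, with the reason and staining reported. Missing controls will leave the result unresolved. Either promoter will be declared active in kidney only when its group exceeds PBS and staining or reporter mRNA concurs.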